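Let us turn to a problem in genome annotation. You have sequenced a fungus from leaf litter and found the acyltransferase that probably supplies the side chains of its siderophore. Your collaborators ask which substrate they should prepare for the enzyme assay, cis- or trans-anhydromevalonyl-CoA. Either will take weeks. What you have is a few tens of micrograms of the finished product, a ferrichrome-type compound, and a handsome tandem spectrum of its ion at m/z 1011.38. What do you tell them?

That precursor still contains iron, and a siderophore chemist would spot it at once. It fits both ferrirubin, which is trans, and ferrirhodin, which is cis. With the metal bound, their spectra look so similar that you would be guessing at the substrate. Take the metal away and they behave quite differently, with no degradation chemistry needed.

So you heat the aqueous sample with an excess of 8-hydroxyquinoline, half an hour at 60 degrees Celsius. Risk only part of it, because this is a milligram-scale recipe. Shake it out with chloroform five times, save the water, and desalt over C18. Spray it in positive mode. Has the mass come down by 52.91? Then select 958.47, the protonated ligand, avoiding metal adducts. Apply around 35 percent normalized collision energy in the ion trap, and try other energies to be sure the picture is stable.

Now ask what leaves. The trans molecule throws out an internal hydroxyornithine, 130.074 daltons, yet holds on to all three acyl groups. You get a tall peak at 828.399 among many others. Look for 716.35, the loss of acylhydroxyornithine, and for smaller peaks at 759.39 and 629.31, whose losses include serine. The cis molecule mostly just drops its acyl groups, 112.052 at a time, giving 846.42, 734.37 and 622.32.

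Be careful, though. Cis can also lose an acyl group and water, making a small peak at 828.410. Nominal mass cannot tell those apart, so weigh the intensity and the other fragments, and if you can, measure the loss itself at about 100,000 resolving power. And don't infer esters from the retained acyl groups. A compound that withstands pH 12 for an hour is unlikely to have them.

Then recommend the matching substrate, explaining that the geometry comes from MS/MS. This rule has a narrow basis and no known mechanism, and it is untested for mixed geometries or other families. If your spectrum falls between the patterns, get standards before anyone starts synthesizing.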